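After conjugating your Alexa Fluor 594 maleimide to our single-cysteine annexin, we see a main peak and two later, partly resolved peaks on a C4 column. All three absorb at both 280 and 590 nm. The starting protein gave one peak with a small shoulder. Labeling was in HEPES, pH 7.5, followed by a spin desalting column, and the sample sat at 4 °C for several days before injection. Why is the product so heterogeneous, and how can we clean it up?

Much of this is probably the same singly labeled annexin in different chemical forms, which may need no cleanup. Intact LC-MS across the three peaks is the quickest way to distinguish the possibilities:

- Dye isomers and linker changes are likeliest. The dye can be a mixture of positional isomers, conjugation creates diastereomers, and days at pH 7.5 allow some succinimide ring opening. Expect identical masses or an extra 18 Da. These forms can normally be pooled.
- Extra labeling on amines would give later peaks with about 0.9 kDa added per dye and a higher 590/280 ratio. Relabel at pH 7.0 with a twofold to threefold dye excess for an hour, then quench with DTT before desalting. Unquenched dye that escapes a spin column keeps reacting during storage. Intact mass only counts dyes, and lysine-labeled protein may still bind, so confirm the site by tryptic peptide mapping if the reaction ran long.
- The original shoulder may be a protein variant that also labeled. If its proportion matches one later peak, polish the starting protein by ion exchange. If a nonreducing gel shows disulfide dimer, reduce to monomer and desalt thoroughly before labeling, trying 10 mM DTT if TCEP leaves dimer behind.
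- Residual free dye also absorbs at both wavelengths, although it usually elutes earlier. Inject a dye-only control and remove any by size exclusion.

Without MS, compare the 590/280 ratios and inject a freshly quenched reaction to see which peaks grow with storage.

If you do need to separate species, use a shallow anion exchange gradient, since C4 conditions may denature annexin. Confirm calcium-dependent phosphatidylserine binding, then freeze aliquots promptly.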